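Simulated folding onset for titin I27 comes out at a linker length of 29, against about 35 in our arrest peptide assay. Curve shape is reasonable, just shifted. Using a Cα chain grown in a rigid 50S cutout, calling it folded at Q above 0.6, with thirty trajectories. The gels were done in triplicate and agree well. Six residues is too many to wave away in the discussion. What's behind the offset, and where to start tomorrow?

Most likely, simulation and assay define length or onset differently. I'd work in this order:

1. Check the counting. Both lengths should run from the last I27 residue to the P-site residue, including the arrest peptide. Compare midpoint with midpoint, since the assay's peak comes later than its onset.
2. Match the observable. The assay reports force, and Q can pass 0.6 before the domain pulls hard. Try cutoffs of 0.7 and 0.8, then calculate tether force at fixed lengths and convert it to fraction full length.
3. Inspect the exit. Missing uL23 or uL24 loops, or undersized ribosome beads, allow folding too deep inside. Restore or resize them.
4. Check bulk stability. Overly strong contacts bring folding forward, so calibrate against I27's measured stability before rerunning lengths 25 to 40.
5. If the offset remains, check the growth rate. Adding residues faster than the chain diffuses outward may crowd it and inflate Q. Pause growth at linker length 29, and if Q falls, lengthen the interval per residue.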